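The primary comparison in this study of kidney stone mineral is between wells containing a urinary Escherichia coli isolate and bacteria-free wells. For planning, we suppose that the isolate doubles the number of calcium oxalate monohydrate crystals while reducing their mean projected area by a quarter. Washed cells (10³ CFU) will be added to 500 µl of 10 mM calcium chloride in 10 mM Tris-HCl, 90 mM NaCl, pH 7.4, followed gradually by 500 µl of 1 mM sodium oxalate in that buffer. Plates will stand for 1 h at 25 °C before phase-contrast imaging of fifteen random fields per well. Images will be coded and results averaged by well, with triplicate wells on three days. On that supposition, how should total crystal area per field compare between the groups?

Total crystal area per field is the number of crystals multiplied by their mean projected area. Twice as many crystals, each averaging three quarters of the control area, gives 2 × 0.75 = 1.5 times the total.

Bacteria are also visible by phase contrast and could in principle be scored as mineral. However, a thousand cells at roughly 2 µm² each would cover only about 0.002 mm² even if all settled, on a well floor of a few hundred square millimetres. They will barely multiply in an hour in this buffer, so their contribution is negligible.

Well averages will be compared within each day, with the three days showing how reproducible the difference is. Count and mean area will be reported alongside the total, since they move in opposite directions. On the stated supposition, the increase in number outweighs the reduction in size, and wells containing the isolate should show about 50% more total crystal area per field than bacteria-free wells.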